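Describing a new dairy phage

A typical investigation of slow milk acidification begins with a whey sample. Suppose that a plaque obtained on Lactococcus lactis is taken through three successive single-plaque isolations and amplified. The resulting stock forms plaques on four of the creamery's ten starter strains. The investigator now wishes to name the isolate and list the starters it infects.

The list describes the stock until purity is independently established, because unrelated phages can survive repeated isolation together and pool their host ranges. Assemble sequencing reads from the tested stock without a reference, examining all well-covered contigs and any mixed bases. Also measure capsids and whole tails in electron micrographs, checking for clusters before averaging. Two genomes and two particle classes reveal a mixture. Since tail length scales roughly with tape measure gene length, a clearly longer tail provisionally belongs to the genome with the longer gene. Separate the members on different starters, verify each, and repeat the assay.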